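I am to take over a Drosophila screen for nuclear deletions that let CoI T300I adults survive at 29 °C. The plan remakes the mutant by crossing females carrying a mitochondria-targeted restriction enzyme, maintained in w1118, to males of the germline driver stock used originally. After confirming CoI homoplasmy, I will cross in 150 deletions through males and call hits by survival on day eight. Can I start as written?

All the original ingredients seem to be here, but the new mutation will arise in a genome that may not be the original one. That matters whenever an effect takes two variants and only one has been written into the allele's name. The other causes no trouble alone, so nobody notices when it is left behind.

Tracing the cross, I see that the driver fathers contribute no mtDNA. My mutants will get theirs from the enzyme stock, probably the w1118 type. They would then survive without help from any deletion. Nearly every cross would score as a hit, and real suppressors would be indistinguishable from the rest.

So I can't start yet. T300I is lethal at 29 °C in combination with CoIII leucine 109, and proline at that position, as in w1118 and most surveyed lines, already rescues it. I will sequence the mitochondrial coding regions of both cultures and compare them with the original mutant's. Provided that our driver matches and is homoplasmic for leucine, I will reverse the cross, using driver females and enzyme males, and keep that maternal line throughout. I will confirm both sites in the recovered mutants and backcross them and the donor control to one nuclear background. The deletions can wait until a pilot shows the mutants dying within five days. If they live longer, I will recheck CoIII first.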